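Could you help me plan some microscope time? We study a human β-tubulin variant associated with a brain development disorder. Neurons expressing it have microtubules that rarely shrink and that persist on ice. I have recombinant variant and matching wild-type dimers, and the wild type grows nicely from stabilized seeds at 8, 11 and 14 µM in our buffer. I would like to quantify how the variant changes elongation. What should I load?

Seeded growth is measurable only between the concentration where elongation starts and the one where tubulin assembles in solution, and your variant may lower both. Load it pure at 14, 8, 4, 2, 1 and 0.5 µM, then add points wherever growth is clean. If wild type cannot grow there, compare the fitted slopes of rate versus concentration.

Should every level fail, run half variant, half wild type against wild type at matching totals. Check that 7 µM wild type leaves seeds bare, and lower the totals otherwise. Blending has only limited support, from yeast, so repeat it independently.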